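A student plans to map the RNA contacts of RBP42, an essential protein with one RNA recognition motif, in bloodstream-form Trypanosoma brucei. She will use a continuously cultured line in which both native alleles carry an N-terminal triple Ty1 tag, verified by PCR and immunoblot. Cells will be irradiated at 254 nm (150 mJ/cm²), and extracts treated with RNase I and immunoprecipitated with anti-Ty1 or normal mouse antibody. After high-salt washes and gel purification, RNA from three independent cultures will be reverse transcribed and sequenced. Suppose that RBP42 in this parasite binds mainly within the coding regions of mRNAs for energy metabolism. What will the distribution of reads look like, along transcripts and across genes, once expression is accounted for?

The tag is the first thing to touch this protein, and besides supplying an epitope it could disturb folding or RNA binding. However, RBP42 is essential, both alleles are tagged, and the line grows continuously, so the tagged protein must be doing its essential job. A subtle change in affinity remains possible, but a defect large enough to redirect binding to different regions and genes is unlikely.

Ultraviolet light both fixes contacts and damages RNA, and it crosslinks uridines preferentially. This could overrepresent contacts in the U-rich untranslated regions of trypanosome messages. At 150 mJ/cm², with the usual prompt chilling and lysis, crosslinking is sparse and there is little time for a stress response to relocate the protein. The base preference will alter individual peak heights, but coding regions contain plenty of uridines, so it should not erase predominant binding there.

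RNase I trims the RNA but also releases fragments protected by ribosomes, which could mimic coding-region binding if they stuck to the beads. High-salt washing and gel selection of the covalent RBP42–RNA complex should remove most of them, while the normal mouse antibody reveals general carry-over. RNase I also has little base preference, so it adds little positional bias. Some ribosomal RNA background is likely, but it is easily separated during mapping.

The reads should therefore reflect the supposed binding. Along transcripts, they will form reproducible clusters mainly within coding sequences, with lower density in the 5′ and 3′ untranslated regions. Across genes, energy-metabolism mRNAs, such as those for glycolytic enzymes, will remain enriched after normalisation to transcript abundance, whereas abundant non-targets will lose their prominence. The control antibody should yield few reads and no comparable pattern.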